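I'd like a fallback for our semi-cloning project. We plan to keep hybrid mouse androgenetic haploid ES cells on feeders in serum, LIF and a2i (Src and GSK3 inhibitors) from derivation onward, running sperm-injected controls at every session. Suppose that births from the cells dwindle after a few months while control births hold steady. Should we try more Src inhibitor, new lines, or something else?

Poor oocytes or transfers would be most people's first thought, but steady controls would point away from both.

Notice instead that an ingredient needed at the beginning never gets taken out. Temporary support can carry a cumulative cost, which appears only after many rounds of division.

Yours is serum, the probable reason that lines in this medium slowly shed H19 and IG-DMR methylation and produce fewer pups. There's no established rescue by extra inhibitor, and new lines grown the same way would face the same decline.

Confirm the loss by bisulfite sequencing of both regions, then rederive with a different timetable, or better still adopt it now. Leave CGP77675 at 1.5 µM, CHIR99021 at 3 µM and LIF at 1,000 U/mL, on feeders, from plating onward. Give the blastocysts 15% serum, without which their outgrowths won't passage. Once they've been passaged once or twice, transfer them to serum-free N2B27 and keep them there.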